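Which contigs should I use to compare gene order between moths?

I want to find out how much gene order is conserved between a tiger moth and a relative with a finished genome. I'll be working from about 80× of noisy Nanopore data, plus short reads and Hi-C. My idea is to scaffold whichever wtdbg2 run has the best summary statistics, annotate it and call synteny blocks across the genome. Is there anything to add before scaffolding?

Yes, look at what the other runs contain before dropping them. Missing genes remove synteny anchors, and contig breaks leave gene neighborhoods unresolved. Runs seeded with ordinary and homopolymer-compressed k-mers can differ in both respects while scoring much the same. This is known from a single aphid, so your moth may or may not benefit, but with similar reads I would run both by default.

Use `-x ont -p 0 -k 17 -L 15000` for one run and `-x ont -p 19 -k 0 -L 15000` for the other. The last option throws away reads shorter than 15 kb, so reduce it if you need their coverage. Also try Flye, whose unmerged output can be the best option.

The crucial step is comparing content. Extract the recovered identifiers from each BUSCO table and find those unique to either run. Align the assemblies to establish whether those differences reflect absent sequence, since a gene can be present but missed in a rough consensus. In the same alignment, look for contigs from the weaker run that bridge breaks in the better one. If there is no extra sequence and no bridge, one run is enough.

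Where the drafts complement each other, combine them using quickmerge. The more complete draft is the query, and the other draft's N50 is a first value to try for `-l`, alongside `-ml 10000`.

Next, polish both the merge and your strongest unmerged candidate in exactly the same way. You could use three long-read Racon rounds, three short-read Pilon rounds and then Purge Haplotigs, with cutoffs chosen from your depth distribution.

Finally, check duplication using BUSCO and short-read k-mers, and test every new join with long reads or Hi-C. A false join increases N50 and could look like a rearrangement in your analysis.

Scaffold the merge if its improvement outlasts polishing, with low duplication and confirmed joins. Otherwise, scaffold the strongest unmerged assembly.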